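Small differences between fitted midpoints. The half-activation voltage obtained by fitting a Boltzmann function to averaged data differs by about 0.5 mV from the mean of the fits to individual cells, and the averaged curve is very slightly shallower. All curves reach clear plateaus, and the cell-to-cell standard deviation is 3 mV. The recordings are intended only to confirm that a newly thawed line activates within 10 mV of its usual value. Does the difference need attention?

No, the difference needs no attention. Averaging curves with slightly different midpoints spreads the transition over a wider voltage range, so the averaged curve is expected to be a little shallower. Fitting is also nonlinear, so the midpoint of the average need not equal the average of the midpoints, particularly when slopes differ a little between cells.

A discrepancy of 0.5 mV is one-sixth of the cell-to-cell standard deviation and one-twentieth of the acceptance margin. With clear plateaus, the fits should be well constrained, and there is no reason to record more cells or change the fitting procedure on this account.

Use the mean of the individual fits, reported with its standard deviation and the number of cells, because that treats each cell as one observation. Take the slope factor from the individual fits too, and keep the averaged curve for display. If the mean midpoint lies within 10 mV of the usual value, the line has passed this check and is ready to use.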